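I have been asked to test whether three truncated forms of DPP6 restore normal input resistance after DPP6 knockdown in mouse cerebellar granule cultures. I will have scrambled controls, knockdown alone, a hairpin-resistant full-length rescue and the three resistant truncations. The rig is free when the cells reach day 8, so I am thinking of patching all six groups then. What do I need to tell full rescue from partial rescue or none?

Above all, I need a large deficit to rescue. At 8–10 days this knockdown shifts resting conductance much less than it does at two weeks. On day 8, control and knockdown would sit close together, and a useless truncation could be hard to tell from a working one. Matching the groups for age won't widen that gap. By days 14–18 the knockdown clearly raises input resistance, which gives me room to grade the constructs. I'll give up the day 8 slot and patch all six groups side by side on days 15–17.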